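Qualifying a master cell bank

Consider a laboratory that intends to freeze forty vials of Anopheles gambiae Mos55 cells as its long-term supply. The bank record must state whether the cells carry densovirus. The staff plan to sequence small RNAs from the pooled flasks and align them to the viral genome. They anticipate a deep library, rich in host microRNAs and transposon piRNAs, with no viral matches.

A record marked "virus-free" on this evidence could put a clean label on forty infected vials. One Mos55 stock can test positive for densovirus by RT-PCR without yielding any detectable densoviral small RNAs, while another positive stock yields viral piRNAs in abundance. How often this occurs is uncertain. Host small RNAs vouch only for the library, and results from another laboratory cannot stand in for a test of the cells being banked.

Examine the pool directly, as follows.

1. Extract total RNA and divide it into three aliquots. Leave one untreated, and assign one to DNase I and one to RNase A. The comparison is needed because densoviral DNA can carry over into RNA preparations.
2. For each digestion, incubate 10 µg of RNA with the enzyme for 30 minutes at 37°C. Heat to 65°C, extract with phenol–chloroform and precipitate with isopropanol.
3. Prepare cDNA from each aliquot with random primers, setting up parallel reactions without reverse transcriptase.
4. Amplify two regions of the virus and a host control, such as a ribosomal protein gene. Include a known positive and a no-template reaction.
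5. Inspect the controls. The known positive must amplify, the no-template reaction must be blank, and the host product must appear in cDNA from the untreated and DNase-treated RNA. Then check that the two viral amplicons agree.
6. Interpret the digests. Viral product that persists after DNase and requires reverse transcriptase indicates transcripts. Product that persists after RNase indicates DNA, which can also be sought by PCR on extracted DNA.

Give infection status and small RNA response their own lines in the bank record. While an empty library is the sole evidence, the status is "undetermined." Change it to "virus not detected" only after a negative direct test with sound controls, and label a confirmed positive bank as infected regardless of the sequencing.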